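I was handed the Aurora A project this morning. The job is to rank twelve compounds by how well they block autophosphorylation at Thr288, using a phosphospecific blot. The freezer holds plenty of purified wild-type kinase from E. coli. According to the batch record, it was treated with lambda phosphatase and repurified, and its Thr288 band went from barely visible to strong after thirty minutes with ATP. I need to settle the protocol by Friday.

The band came back when the stripped, fully folded kinase was given ATP. That tells me the mature enzyme can carry out the reaction I am meant to inhibit.

I would worry if this site were modified only during folding, like Ser97 of DYRK1A. Stripping that protein gives a clean baseline with essentially no recovery, and a responsive preparation takes a Y319E or Y319D mutant expressed at about 6 °C. My batch already starts low and responds, so new constructs and cold cultures would gain me nothing. I will use the frozen wild type.

First I will run a short time course and pick a point where the signal is still rising linearly. Then I will preincubate the kinase with each dilution series at matched DMSO, add the same ATP concentration throughout, and blot for p-Thr288 and total kinase. Each gel gets vehicle and no-ATP lanes. I will calculate (compound − no-ATP)/(vehicle − no-ATP), fit four-parameter logistic curves, and rank the IC50 values.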